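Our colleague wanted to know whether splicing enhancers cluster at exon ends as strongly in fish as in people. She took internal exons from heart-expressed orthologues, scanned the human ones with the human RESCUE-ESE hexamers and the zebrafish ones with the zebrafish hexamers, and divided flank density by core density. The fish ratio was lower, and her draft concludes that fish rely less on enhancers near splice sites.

The zebrafish list could produce that difference by itself. Most of its hexamers are C-rich and A-poor, unlike many verified enhancers, and favour amino acids avoided near boundaries, although fish and mammalian boundary trends closely agree. Dividing by core density cannot repair this.

Before rescanning, she should compare each list's base composition with coding sequence and verified enhancers. She should then regress amino acid frequencies on distance from the boundary and rank-correlate the slopes with each amino acid's over-representation in the list. Expect a negative correlation. If a list fails, scan both species with one set that passes.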